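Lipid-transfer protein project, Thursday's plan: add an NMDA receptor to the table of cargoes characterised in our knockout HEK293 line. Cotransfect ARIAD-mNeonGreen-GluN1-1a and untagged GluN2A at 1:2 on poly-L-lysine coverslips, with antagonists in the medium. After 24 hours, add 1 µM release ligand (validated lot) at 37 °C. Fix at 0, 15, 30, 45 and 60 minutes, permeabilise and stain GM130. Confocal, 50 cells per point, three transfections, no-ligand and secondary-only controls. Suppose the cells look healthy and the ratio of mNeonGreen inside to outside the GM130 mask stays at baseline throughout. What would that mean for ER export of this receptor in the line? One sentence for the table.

Before I write that sentence, I need to work out how the ratio could stay flat. Inactive ligand is unlikely with a validated lot at 1 µM. Excitotoxicity is also a poor explanation, given the antagonists and healthy cells. Could a wave of receptor cross the Golgi between fixations? With samples every fifteen minutes and imperfectly synchronised cells, I would expect to catch at least its shoulder.

What I cannot dismiss is the step between dissolving the aggregates and leaving the ER. The ligand only frees GluN1-1a from its aggregation domains. This splice variant still carries its own retention signal in the C1 cassette, and must assemble with GluN2A to overcome it. My GluN2A is untagged, so a green cell tells me nothing about how much partner is available, whatever the plasmid ratio. Even where both are expressed, GluN1 that has spent a day aggregated may assemble slowly or inefficiently. A small exported fraction would then disappear against a bright ER pool, and the hour could pass without measurable Golgi enrichment in perfectly normal HEK293 cells.

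That matters because anyone reading a table of knockout cargoes will take a negative entry as dependence on the lipid-transfer protein. Neither the no-ligand nor the secondary-only control shows that this construct pair can produce a rise, and three transfections would simply reproduce the ambiguity. The other cargoes cannot vouch for this receptor's assembly either.

I will therefore run parental HEK293 cells alongside on Thursday, using the same transfection mix and time course. A rise there with a flat knockout would support impaired ER-to-Golgi transport in the line, whereas two flat curves would mean the assay is uninformative for this cargo. I cannot predict which I will see, but I am confident the knockout alone supports only this entry: “No ligand-induced Golgi accumulation of GluN1-1a coexpressed with GluN2A was detected within 60 minutes; ER export competence is undetermined pending comparison with parental cells.”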